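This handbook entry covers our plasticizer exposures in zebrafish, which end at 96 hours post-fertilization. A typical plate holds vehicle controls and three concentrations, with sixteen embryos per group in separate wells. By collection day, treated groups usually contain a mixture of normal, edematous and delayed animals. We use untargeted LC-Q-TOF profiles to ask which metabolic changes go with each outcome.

A quick result from combined wells would assign one averaged profile to animals that may differ sharply, often with no gain in coverage.

1. Check filtered feature counts and essential metabolites from one, two and ten larvae. One can equal ten, but results elsewhere are inconsistent. Pool only after a clear loss.
2. Score and freeze larvae singly, taking 8–12 per group across phenotypes. This matters most, because it ties chemistry to morphology.
3. Freeze-dry, bead-mill in 500 µL of 80% isopropanol and centrifuge to remove debris. Inject 20 µL for reversed-phase and 4 µL for HILIC, in both polarities.
4. Include blanks, five pooled-control reference aliquots at one larva equivalent and a 50–200% dilution series per batch to expose unreliable signals.
5. Require a reference median at least 2.5 times the blank median, a positive dilution slope with R² above 0.64, reference relative standard deviation below 60% and detection in at least 80% of dilution and biological samples. Most raw features may fail.
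6. Divide by the batch reference median, then the same-clutch control median, so individuals are comparable.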